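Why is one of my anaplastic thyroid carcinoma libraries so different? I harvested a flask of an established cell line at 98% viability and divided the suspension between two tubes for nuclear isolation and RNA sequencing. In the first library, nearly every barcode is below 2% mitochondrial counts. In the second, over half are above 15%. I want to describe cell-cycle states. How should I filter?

Most people would begin by discarding nuclei above about 5% mitochondrial counts, and that is the right choice here.

That rule becomes misleading in tumors that were dying within the body. In such tissue, mitochondria-rich profiles may include much of the cancer, so one allows up to roughly 50% and judges them by clustering and staining. Your two libraries, however, came from a single suspension that was 98% viable. They started with the same living cells, so the difference arose after you divided them. Incomplete lysis or insufficient washing could have left mitochondria with the second set of nuclei.

After ambient RNA correction and doublet removal, apply count floors, starting around 500 UMIs and 300 genes and adjusting to each distribution. Calculate 100 × mitochondrial UMIs / total UMIs and apply the 5% limit to both libraries. Check whether the survivors from the second tube resemble the first in complexity and expression. If they do, score cell-cycle states as planned. If they are too few or still look poor, repeat that isolation.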